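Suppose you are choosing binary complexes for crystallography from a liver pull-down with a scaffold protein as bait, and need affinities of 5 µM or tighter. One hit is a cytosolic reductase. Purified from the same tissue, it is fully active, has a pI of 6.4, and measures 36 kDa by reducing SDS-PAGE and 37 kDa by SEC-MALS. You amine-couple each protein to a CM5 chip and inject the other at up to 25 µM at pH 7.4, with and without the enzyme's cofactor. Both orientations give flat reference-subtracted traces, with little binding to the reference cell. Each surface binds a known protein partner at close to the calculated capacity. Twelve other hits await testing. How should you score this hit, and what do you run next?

Start with how much signal a useful complex should have given. With a dissociation constant of 5 µM, an injection at 25 µM fills about five sixths of the available sites. Even at 100 µM affinity, it fills a fifth. A 36 kDa protein is easy to see at either occupancy, so a flat trace is a long way from a near miss.

Could the sites have been unavailable? Amine coupling can damage a protein or cover an interface, but both surfaces bind known partners at nearly full capacity. Those partners might use other faces, yet coupling would still have to block this particular interface almost completely on each protein in turn. That seems unlikely.

Now consider the rates. Even a sluggish association constant of a thousand per molar per second gives substantial binding within a minute at 25 µM. Fast dissociation would not hide the complex either, because you would see a square plateau during the injection. The reference cell binds little, so subtraction has not erased a real response. With a pI of 6.4, the enzyme should be only modestly negative, and ordinary saline screens its repulsion from the dextran within about a nanometre.

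That leaves the protein itself. It is active, and its solution mass matches one chain, so there is no sign of aggregation or an oligomer hiding the site. It comes from the same tissue as the hit, which makes a missing modification less likely, and you have already tried the cofactor. Nor does the pull-down contradict the result, since an abundant liver enzyme can come along through a bridging protein or weak sticking to loaded beads.

Score this hit as negative for direct binary binding at 5 µM or tighter under these conditions, and run the next of the twelve candidates. Keep the known partner as a periodic control on the scaffold surface. I am quite confident that another assay on this reductase would not rescue it for crystallography, although an indirect association in liver remains possible.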